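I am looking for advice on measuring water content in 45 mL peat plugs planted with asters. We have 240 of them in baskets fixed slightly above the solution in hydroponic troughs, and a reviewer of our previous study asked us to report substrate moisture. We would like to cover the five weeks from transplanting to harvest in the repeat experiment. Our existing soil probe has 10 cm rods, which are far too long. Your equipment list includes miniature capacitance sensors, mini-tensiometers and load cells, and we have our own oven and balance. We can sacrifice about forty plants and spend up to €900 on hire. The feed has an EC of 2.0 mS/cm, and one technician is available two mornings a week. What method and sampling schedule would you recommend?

Use your oven and balance, and skip the hire. In 45 mL of peat, capacitance sensors suffer edge and salinity effects, tensiometers lose contact easily, and load cells also weigh the growing plant.

Harvest eight randomly preassigned plugs at the end of each of the five weeks, spread across troughs and treatments, at the same morning hour. Use spare plugs for the transplanting baseline.

Before lifting each plug, note whether roots reach the solution separately, in a wet bundle or not at all. Bundles can wick solution up, soaking some plugs while others dry.

Cut off shoots and protruding roots, bag without squeezing and weigh promptly. Dry at 105 °C to constant mass and reweigh on the technician's second morning. Grams lost divided by 45, times 100, gives percent water by volume. Report means and standard deviations, noting that enclosed roots are included. Plot individual values by root class, since a mean can hide both extremes.

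At final harvest, measure the remaining plugs too, which shows whether moisture relates to plant size without costing extra plants.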